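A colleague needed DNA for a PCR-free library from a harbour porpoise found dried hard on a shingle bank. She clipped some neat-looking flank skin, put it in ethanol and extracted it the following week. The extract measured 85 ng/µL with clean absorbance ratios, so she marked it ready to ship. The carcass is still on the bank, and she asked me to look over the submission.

Those readings cannot justify shipping, because concentration and purity say little about fragment length. On a mummified carcass, skin can yield plentiful but broken DNA, probably through weathering, while sheltered muscle keeps longer pieces. She should cut deep back muscle and freeze it at −20 °C without ethanol, taking enough for several extractions because yields are often low. This advice comes from dolphins, and laboratories report mixed results, so she should run both tissues on a gel and choose against her provider's integrity requirement.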